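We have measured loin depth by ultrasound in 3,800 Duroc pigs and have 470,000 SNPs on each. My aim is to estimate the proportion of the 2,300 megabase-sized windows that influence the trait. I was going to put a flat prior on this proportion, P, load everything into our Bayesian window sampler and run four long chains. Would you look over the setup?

Estimate P from about 50,000 SNPs picked at even intervals, using a single variance for all their effects. On the whole array, markers so outnumber pigs that all four chains could agree on a value near one, probably through fitting noise. Letting the variance differ by window is no cure, as P then lingers around its start.

For the reduced run, set k = 10 and give SNPs in selected windows an inclusion probability of min(1, k/m), where m counts the window's SNPs. The variance's prior mean should be additive genetic variance divided by the product of mean heterozygosity, starting P, 2,300 and k. Begin two chains at 0.04 and two at 0.4. Each round, with w windows selected, take P from Beta(1 + w, 2,301 − w).

Be suspicious if estimates track their starts or approach one. The evidence is from a few simulations only, so test traits of known P generated from your pigs' genotypes. Should that fail, thin further or present several assumed values.

Finally, analyse the whole array with P fixed at the reduced run's mean, k = 2 and an updated variance prior, repeating at the credible limits.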